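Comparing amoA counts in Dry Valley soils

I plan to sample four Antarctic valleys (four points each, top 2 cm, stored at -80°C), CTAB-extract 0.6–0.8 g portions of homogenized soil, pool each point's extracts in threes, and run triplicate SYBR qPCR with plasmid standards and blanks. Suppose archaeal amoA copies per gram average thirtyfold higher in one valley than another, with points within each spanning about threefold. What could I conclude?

My first thought is about what happens to DNA between soil and tube. Mineral surfaces can adsorb it, lysis can be incomplete, and precipitation can lose part of a small yield, so portions under a gram could differ in recovery by perhaps twofold. But homogenizing and pooling three extracts damp that noise, and whatever remains is already included in the threefold spread among points. Random variation of that size would not produce a thirtyfold gap between means of four points.

A consistent difference between valleys is harder to average away. Soil salts can change how CTAB partitions DNA, and carried-over salt, CTAB or ethanol can inhibit PCR, which clean plasmid standards would not reveal. To explain the whole gap, though, one valley would need to lose about 97% of its signal relative to the other, equivalent to five cycles, at all four points. These soils are generally sandy and low in humic material, the extraction buffer is already high in salt, and washing removes most soluble salts. I could believe a bias of a few fold, but thirtyfold seems unlikely. A dilution and a spike into soil from the low valley would check it cheaply.

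SYBR also reports primer dimers, but those would tend to inflate the low counts and narrow the gap, and melt curves and blanks should expose them.

I would conclude that archaeal amoA genes really are much more abundant in the sampled surface soil of one valley, by roughly thirtyfold, well beyond the variation within either. That suggests a larger population of ammonia-oxidizing archaea there. I would state it as gene abundance per gram, since DNA can persist in cold, dry soil and copy numbers do not establish nitrification rates or the cause of the difference.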